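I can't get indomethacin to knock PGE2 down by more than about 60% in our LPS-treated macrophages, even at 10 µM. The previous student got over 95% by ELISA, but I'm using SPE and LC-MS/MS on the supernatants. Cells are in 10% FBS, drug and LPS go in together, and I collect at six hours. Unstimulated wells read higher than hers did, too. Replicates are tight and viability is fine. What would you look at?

I'd suspect a background signal that indomethacin can't suppress, given your higher unstimulated wells. Subtract those from both LPS groups first: if inhibition approaches 95%, the drug is probably working.

Then extract water and cell-free complete medium, both with internal standard, alongside your samples to separate these causes:

1. The serum may contribute PGE2 or an interferent. If only the medium blank is high, change FBS lot or use 0.5 to 1% serum, checking that the LPS response holds.
2. An isomer may co-elute. 8-iso-PGE2 forms without COX and shares the 351 to 271 transition. Inject it alongside PGE2 and PGD2, and flatten the gradient until they separate. Adding BHT at collection and keeping samples cold limits its formation.
3. The analysis may add signal. A peak in the water blank suggests carryover, contamination or unlabelled PGE2 in the internal standard. Inject that standard alone, then reduce the spike or improve the washes accordingly.
4. Inhibition may really be incomplete. If blanks are clean and the peak is pure, make fresh indomethacin in DMSO, wash the cells and pretreat for 30 to 60 minutes. Simultaneous addition should normally work at 10 µM, so suspect the stock first.

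If it's still unclear, run the same supernatants by her ELISA. Getting 95% there would place the difference in the measurement.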